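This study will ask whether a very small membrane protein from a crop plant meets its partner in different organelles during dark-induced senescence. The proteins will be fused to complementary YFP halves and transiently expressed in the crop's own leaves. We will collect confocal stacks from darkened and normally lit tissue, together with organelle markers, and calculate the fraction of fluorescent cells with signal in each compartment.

Fractions will be calculated separately for four configurations under each treatment: both assignments of the YFP halves, with the small protein tagged at either end. A single configuration could give zero for an organelle in both treatments while fluorescing well elsewhere.

The small membrane protein P3a behaves this way in Nicotiana benthamiana. Its complex with P17, tagged C-terminally, appears at plastids in both pairings but at mitochondria only when P3a has the cYFP half. Does nYFP get in the way of the tail that takes P3a to mitochondria? Our best guess is that it does. We will check our own protein for dependence on the tags before interpreting any effect of darkness.

Reciprocal pairings will be imaged in the same session, and cells will enter the analysis without reference to marker overlap. The small protein will also be imaged alone, with an intact fluorescent protein at each terminus and at several inoculum densities.

All four sets of results will be reported without pooling. Sites restricted to one set will remain provisional, and we will exclude a compartment only after examining every split and intact fusion.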